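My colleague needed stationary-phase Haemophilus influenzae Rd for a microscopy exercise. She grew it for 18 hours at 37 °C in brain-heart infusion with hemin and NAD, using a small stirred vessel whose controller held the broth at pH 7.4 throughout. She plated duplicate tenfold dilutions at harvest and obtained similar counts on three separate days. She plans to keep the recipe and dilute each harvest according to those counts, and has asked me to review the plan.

Her plan is sound. The starting pH deserves attention when an overnight culture is left to acidify its own broth, as happens in ordinary tubes. There, a start well above the growth optimum can leave more cells alive at harvest, probably because the extra base neutralizes acidic waste. Her controller, however, held pH 7.4 for the whole run. Acid was neutralized as it formed, so there was no fall in pH to offset. Raising the set point to 9.0 would simply keep the cells in alkali all night.

She should continue in the usual way.

1. Calibrate the probe, load sterile broth, and add hemin to 10 µg/ml and NAD to 2 µg/ml shortly before inoculation.
2. Use the same inoculum, stirring and gas supply as before, with the temperature at 37 °C and the set point at 7.4. Earlier counts predict a new harvest only when the conditions match.
3. At 18 hours, withdraw a well-mixed sample and save the controller log with the run record.
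4. Promptly make duplicate tenfold dilution series, changing tips at each transfer. Spread 0.1 ml of suitable dilutions on chocolate agar.
5. Incubate the plates at 37 °C in 5% CO₂ for about a day, and count those bearing 30 to 300 colonies.
6. Multiply colonies by the dilution factor and divide by 0.1 ml to obtain CFU/ml. Average the duplicates. Plating is the right measurement because optical density also registers dead cells.
7. Calculate the culture volume needed as target CFU/ml × final volume ÷ harvest CFU/ml. She can use her established mean on the day and confirm it when the new plates have grown.

Her counts are repeatable and were taken at the harvest time she actually uses. I would approve the procedure with the medium unchanged.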